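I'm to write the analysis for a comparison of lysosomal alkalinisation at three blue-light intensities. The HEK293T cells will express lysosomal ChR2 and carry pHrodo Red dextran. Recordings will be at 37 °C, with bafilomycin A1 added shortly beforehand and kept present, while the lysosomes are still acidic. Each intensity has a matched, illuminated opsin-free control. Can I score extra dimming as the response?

I'd be assigning a sign from a channel's permeability, which is risky wherever a pump can answer a leak by working harder. In untreated HEK293T cells ChR2 acidifies lysosomes, probably through that kind of compensation, and raising pH takes NpHR3.0 with 594 nm light.

But the reversal requires active V-ATPase, and these cells will be in bafilomycin. That is exactly the condition in which ChR2 alkalinises the lumen.

So the ordinary analysis stands. I'll subtract background, divide by prestimulation fluorescence, and compare each F/F0 trace with its matched control. Because pHrodo dims as pH rises, I'll score the additional fall as light-driven alkalinisation and plot it against intensity.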